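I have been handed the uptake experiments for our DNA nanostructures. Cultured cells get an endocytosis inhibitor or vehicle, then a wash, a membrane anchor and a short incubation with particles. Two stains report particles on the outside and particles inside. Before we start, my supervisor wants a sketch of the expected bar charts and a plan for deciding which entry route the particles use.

My first impulse is to draw the outside bars going up, since blocked particles have to wait somewhere. But that assumes the cells catch particles as well as before. Inhibitor pretreatment can reduce attachment, even through synthetic anchors, and the medium keeps supplying particles, so there is no fixed total to redistribute. I will draw both bars below vehicle and leave the size of the surface drop open.

That means a dim interior won't identify a route by itself. I need background-subtracted signals per cell, each divided by its own vehicle value: S for surface and I for internal. If I is well below S, entry is probably impaired. If they are similar, lost attachment could explain everything.

Uptake isn't proportional to binding, so I should also titrate particles on vehicle cells and see whether drugged cells fall below that curve of internal against surface signal.

The evidence for this binding loss is narrow and its cause is unsettled. I'll check it in our cells with a binding assay at 4 °C.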